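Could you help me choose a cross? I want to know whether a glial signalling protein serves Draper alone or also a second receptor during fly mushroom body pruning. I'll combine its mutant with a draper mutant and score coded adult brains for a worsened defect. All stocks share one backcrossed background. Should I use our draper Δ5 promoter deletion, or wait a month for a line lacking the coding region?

Stray background mutations are the usual worry, but your backcrossing makes them unlikely. I'd look instead at whether your test needs something to be wholly absent when it has only been turned down. Such remnants can do real work, which then gets credited elsewhere. Speech software set to erase a speaker's vowel variation can still deliver much of it, probably through tracking errors, so continued self-correction can falsely seem independent of hearing.

Δ5 leaves the coding sequence intact and still makes Draper. If your second mutation cripples what remains, pruning will worsen, and you could infer a receptor that doesn't exist.

Wait for the coding deletion. Most Δ5 mushroom bodies prune normally, whereas a coding null affects them all. Verify protein loss by blotting pupal brains beside wild type, then score both single mutants and the double for severity as well as frequency. Look for a second receptor only if the double is worse than the verified null.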